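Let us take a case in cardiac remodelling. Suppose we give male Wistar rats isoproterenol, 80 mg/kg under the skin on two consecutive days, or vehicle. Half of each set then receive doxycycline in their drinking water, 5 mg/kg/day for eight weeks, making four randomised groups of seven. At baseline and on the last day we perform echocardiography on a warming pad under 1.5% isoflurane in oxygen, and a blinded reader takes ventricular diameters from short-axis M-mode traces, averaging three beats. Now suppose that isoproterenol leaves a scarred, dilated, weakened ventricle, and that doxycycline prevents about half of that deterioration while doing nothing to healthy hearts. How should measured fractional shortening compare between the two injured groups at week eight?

Fractional shortening is the difference between the diastolic and systolic diameters, divided by the diastolic diameter. A scarred, weakened ventricle empties poorly, so its systolic diameter grows proportionally more than its diastolic diameter, and the fraction falls. If doxycycline preserves part of the ventricle's shape and contraction, we should see a smaller fall.

We are measuring anaesthetised animals, so we might ask whether isoflurane could slow the heart more in one group, changing its filling and hence its apparent performance. To mislead us, the effect would have to differ between the two injured groups by enough to rival the benefit of treatment. Both receive the same modest concentration, and both are kept warm, which removes a major cause of slowing. At 1.5%, isoflurane depresses rat cardiac function only mildly, and we have no particular reason to expect this low dose of doxycycline to alter that response. A difference of a few tens of beats per minute, against a rate of roughly 350, would probably move shortening by only a point or two.

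We can set that against some rough, illustrative values. If healthy rats shorten by about 45% and untreated injured rats fall to about 25%, preventing half the deterioration leaves the treated rats near 35%. A small difference in heart rate would neither erase nor reverse a gap of ten points. Individual rats will scatter around those means, because isoproterenol injury varies, but randomisation and blinded reading keep that scatter from systematically favouring either group.

We therefore expect fractional shortening at week eight to be higher in the injured rats given doxycycline than in the injured rats without it, lying roughly halfway between the untreated injured value and that of the healthy controls.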